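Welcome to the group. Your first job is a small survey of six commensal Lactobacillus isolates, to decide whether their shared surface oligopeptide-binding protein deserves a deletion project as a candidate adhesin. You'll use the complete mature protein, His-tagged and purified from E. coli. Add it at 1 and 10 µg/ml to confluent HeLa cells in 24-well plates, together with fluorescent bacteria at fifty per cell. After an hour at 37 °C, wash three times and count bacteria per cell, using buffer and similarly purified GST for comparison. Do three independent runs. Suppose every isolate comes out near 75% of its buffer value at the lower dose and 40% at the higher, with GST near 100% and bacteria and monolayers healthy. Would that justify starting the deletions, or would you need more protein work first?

A dose-dependent fall to 40% is what you would expect if the soluble protein occupied sites the bacteria use, so I'd ask what else could produce it. Damaged cells or dying bacteria could, but both are healthy, and counting per cell allows for small differences in the monolayer. Buffer components, E. coli contaminants or simply adding protein are also poor explanations when similarly purified GST does nothing. GST cannot match every impurity, but nothing here points to one. Misfolding is possible with any recombinant protein, although you are using the complete mature sequence, and it would worry me more after a negative result.

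Because everything goes into the well together, the protein meets bacteria as well as HeLa cells. It might coat their walls, or stick to either surface through charge, and reduce attachment without competing for a specific receptor. It could also bind peptides in the medium, but assuming a typical mass of 60 kDa, your top dose is only about 170 nM, making nutrient depletion within an hour implausible. Surface coating remains a real alternative, so you could not yet call the protein an adhesin.

Would more protein work change the decision, though? Pretreating and washing the monolayer, or measuring direct binding, could show where the added protein acts. Neither would tell you whether the native molecule, anchored at its normal abundance within a thick cell wall, reaches the host and helps a bacterium hold on. That takes a mutant. Your survey only has to identify a worthwhile candidate, and graded inhibition across six isolates and three runs, with an inactive control, would do so.

A mutant may import peptides less well, and the deletion could disturb neighboring transporter genes, either of which might alter adhesion indirectly. That can be handled within the genetics.

I'm confident those results would justify the project, though less sure that the mutants will adhere poorly. Start the deletions without further protein work, making them in frame and comparing adhesion at matched growth phase.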